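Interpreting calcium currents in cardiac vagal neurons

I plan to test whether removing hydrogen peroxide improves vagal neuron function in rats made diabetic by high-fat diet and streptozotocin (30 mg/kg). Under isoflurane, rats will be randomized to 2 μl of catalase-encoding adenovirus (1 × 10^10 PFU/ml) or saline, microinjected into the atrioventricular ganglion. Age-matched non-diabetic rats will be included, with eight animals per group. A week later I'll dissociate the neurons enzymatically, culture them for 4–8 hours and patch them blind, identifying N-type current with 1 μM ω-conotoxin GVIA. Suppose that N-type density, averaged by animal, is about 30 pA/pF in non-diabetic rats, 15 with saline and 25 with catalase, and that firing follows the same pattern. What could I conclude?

I'll start with what a neuron goes through. It spends weeks in a diabetic animal, receives an injection nearby and, in the catalase group, takes up adenovirus and lives for a week with both extra enzyme and some local inflammation. Saline reproduces the injection but not the infection, so could the vector itself explain the result? It would have to raise N-type density by about two thirds and restore firing as well. Vector exposure can alter excitability, but inflammatory stress in autonomic neurons would more plausibly depress calcium current or leave it unchanged. A substantial recovery of both measures towards normal seems an unlikely accident of infection.

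Next the neuron is digested, stripped of its processes and left for 4–8 hours in oxygen-rich medium. I wonder whether its diabetic state survives, or whether catalase merely protects it during isolation. But non-diabetic neurons endure the same handling and still give 30 pA/pF against 15, so a diabetes-related difference clearly persists. Changes in channel abundance can outlast those hours, and the cell keeps its catalase throughout. For protection during isolation to explain everything, handling would have to cause most of the deficit selectively in diabetic cells. I can't exclude a contribution, but I see little reason for it to dominate over weeks of disease.

I would conclude that catalase gene delivery partly restores N-type current and excitability in these neurons, recovering about 10 of the 15 pA/pF lost, or two thirds of the deficit. That supports hydrogen peroxide as a reversible contributor to the dysfunction. An empty-vector group and confirmation of lowered peroxide would tighten the attribution, though I'd expect the reading to hold. I wouldn't yet claim that N-type current alone explains the firing, that the remaining deficit is independent of peroxide, or that vagal control of the intact heart has recovered.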